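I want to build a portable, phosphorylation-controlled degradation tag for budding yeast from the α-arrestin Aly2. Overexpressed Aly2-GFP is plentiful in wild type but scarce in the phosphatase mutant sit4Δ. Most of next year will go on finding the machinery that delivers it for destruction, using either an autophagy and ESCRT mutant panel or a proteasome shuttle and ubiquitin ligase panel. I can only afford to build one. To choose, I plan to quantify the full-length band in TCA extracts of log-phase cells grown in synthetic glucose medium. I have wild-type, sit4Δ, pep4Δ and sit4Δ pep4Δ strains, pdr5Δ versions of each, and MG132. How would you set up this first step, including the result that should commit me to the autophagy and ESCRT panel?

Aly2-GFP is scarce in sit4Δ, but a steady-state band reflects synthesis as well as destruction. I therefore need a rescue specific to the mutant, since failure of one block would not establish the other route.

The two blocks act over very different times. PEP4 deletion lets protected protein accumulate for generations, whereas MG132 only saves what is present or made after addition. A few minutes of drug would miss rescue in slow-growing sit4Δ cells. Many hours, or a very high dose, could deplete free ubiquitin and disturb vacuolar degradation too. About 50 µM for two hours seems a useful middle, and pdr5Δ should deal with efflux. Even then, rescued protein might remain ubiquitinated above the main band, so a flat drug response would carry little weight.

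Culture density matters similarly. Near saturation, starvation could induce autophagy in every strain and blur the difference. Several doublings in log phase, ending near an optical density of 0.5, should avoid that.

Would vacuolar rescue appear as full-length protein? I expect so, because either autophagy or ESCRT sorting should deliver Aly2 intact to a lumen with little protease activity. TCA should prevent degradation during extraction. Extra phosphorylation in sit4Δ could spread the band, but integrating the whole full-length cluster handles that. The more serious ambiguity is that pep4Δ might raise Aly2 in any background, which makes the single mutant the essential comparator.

Would even a rescue specific to sit4Δ prove delivery, which is what the panel would dissect? It would show only that the loss requires Pep4. Generations without vacuolar proteolysis could change amino acid supply and nutrient signaling, and Aly2 abundance already depends on a phosphatase in that network. The deletion might therefore switch off the trigger for destruction elsewhere. That is only a possibility, but it would give the same full-length band.

I need a trace of arrival in the vacuole. GFP resists digestion there, so a delivered fusion should yield a fragment near 27 kDa in protease-competent cells. Without Pep4, the intact fusion should light up the lumen.

I would run three cultures of each pdr5Δ strain with vehicle or MG132, verify drug action by ubiquitin conjugates, and score full-length protein, free GFP and fluorescence against a vacuolar stain. The result that commits you to autophagy and ESCRT is a raised, Pep4-dependent free GFP fraction in sit4Δ together with rescued protein inside the double mutant's vacuoles. If the band returns but the protein is cytoplasmic, do not build that panel on this evidence. I would be quite confident in a commitment supported by visible delivery.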